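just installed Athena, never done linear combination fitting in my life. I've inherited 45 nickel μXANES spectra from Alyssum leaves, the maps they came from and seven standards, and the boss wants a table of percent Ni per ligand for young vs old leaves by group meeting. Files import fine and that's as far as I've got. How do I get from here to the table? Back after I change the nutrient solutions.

Align everything using your reference foil scans, if available, then normalize samples and standards consistently. Open Linear combination fitting and fit normalized μ(E) from 20 eV below the edge to 50 above, with weights between 0 and 1, summing to 1, and energy shifts off.

Run "Fit all combinations" on several spectra, allowing three standards at most. Keep an extra standard only if it cuts the R-factor by roughly 20%, and pool lookalikes such as malate and citrate. Then mark all 45, fit with your chosen set and export the report.

Use the maps and logbook to assign leaf, age, tissue and relative brightness. Average within leaves, then tabulate mean, SD and leaf count by age, comparing like tissues. Label it "percent Ni at sampled spots", since hotspots needn't represent whole leaves. Even clean spectra between hotspots may come from fairly nickel-rich tissue, so ask for bulk spectra if your boss wants whole-leaf percentages.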